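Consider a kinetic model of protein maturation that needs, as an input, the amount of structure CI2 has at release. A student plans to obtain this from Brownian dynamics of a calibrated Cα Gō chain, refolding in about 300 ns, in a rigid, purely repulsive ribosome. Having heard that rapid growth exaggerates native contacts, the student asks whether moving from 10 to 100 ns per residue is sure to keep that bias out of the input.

In this system, the remedy is dependable. Growth at around 10 ns per residue adds spurious contacts, which would give the protein a false head start in the maturation model. At 100 ns, the contact profile has converged and is essentially the one obtained at 1,000 ns. Slowing works even though the cause of the excess is unsettled. Another protein or tunnel would need checking against a tenfold longer interval, but this is the setup for which the figures hold. The student should calculate the input at 100 ns per residue.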